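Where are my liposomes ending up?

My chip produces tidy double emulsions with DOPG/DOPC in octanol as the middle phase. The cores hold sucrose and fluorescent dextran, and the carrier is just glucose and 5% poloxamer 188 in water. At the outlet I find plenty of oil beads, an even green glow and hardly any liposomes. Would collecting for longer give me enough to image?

Best answer: That glow suggests rupture, so longer collection would mostly add debris. In glycerol-free mixtures, 5% poloxamer can break liposomes during octanol separation. This is devastating in some labs and absent in others, and nobody knows why.

Add a membrane label and check a short run for dextran retention. If rupture is confirmed, try 0.1% w/v in the carrier and count again. Should the oil then stay attached, options that helped one salt-free setup are slower confined flow (around 1 mm/s), extra lipid or negative charge, and centrifuging for one minute at 2,000 × g.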